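You might assume that equal doses of azide slow the particles inside yeast equally. They don't. Added straight to a growing culture, azide slows them far more than it does after a sugar-free wash, probably because the cytosol acidifies more.

Or take protein-producing yeast kept waiting in slow continuous culture. After a longer wait, it can need more sugar and survive less well once growth is nearly stopped, for unknown reasons. In both cases the challenge is the same, and what came before changes the response.

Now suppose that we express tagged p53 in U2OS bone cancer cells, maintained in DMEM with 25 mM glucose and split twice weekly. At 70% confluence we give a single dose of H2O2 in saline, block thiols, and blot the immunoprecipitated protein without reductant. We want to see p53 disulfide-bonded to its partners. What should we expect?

Here too, a tidy exposure follows a preparation that nobody has questioned, and cells bring their metabolic condition with them. Peroxide is our azide, and the weeks in rich medium are our waiting period. The yeast cannot tell us the direction, but HEK293T cells offer a lead. Grown in high glucose, they show almost no peroxide-induced p53 complexes, probably because they reduce disulfides quickly. So I suspect a misleadingly blank lane.

Don't borrow the wash as a remedy, since exposure in buffer fails to rescue the HEK293T signal. Growing and treating those cells in low glucose does work. For U2OS, compare 5.6 and 25 mM glucose throughout growth and exposure, piloting overnight against several days of adaptation. Give each medium an untreated dish and a 200 µM diamide control. If the effect carries over, peroxide should give stronger complexes at 5.6 mM.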